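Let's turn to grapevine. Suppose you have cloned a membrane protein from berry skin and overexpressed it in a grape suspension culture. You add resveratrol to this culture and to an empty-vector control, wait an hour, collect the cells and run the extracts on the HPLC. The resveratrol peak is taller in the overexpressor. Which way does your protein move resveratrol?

You can't tell yet. Plant cells attach sugars to phenolics and store the products, and your peak misses all of those. An exporter can drain that large store even while the small free pool rises, so it looks like an importer.

So count everything. Measure resveratrol plus its glycosides, in moles per flask. Call the total in the cells C and the total in the medium M, and calculate C/(C + M). If that fraction falls below the control's and the medium gains compound, you have evidence for net export. The opposite pattern supports import.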